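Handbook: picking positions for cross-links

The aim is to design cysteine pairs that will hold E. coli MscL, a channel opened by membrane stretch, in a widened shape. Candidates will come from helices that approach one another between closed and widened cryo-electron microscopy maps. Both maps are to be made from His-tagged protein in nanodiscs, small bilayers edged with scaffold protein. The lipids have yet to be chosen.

The usual choice for the widened sample is a thin-membrane lipid such as DMPC or DOPC. In nanodiscs, both leave E. coli MscL closed, so you would design against the wrong shape.

1. Use the long, saturated lipid DSPC, because it flattens and partly expands this channel in discs. Make DOPC discs for the closed map.
2. Incubate channel, untagged MSP1D1 scaffold and solubilized lipid (molar ratio 1:1:80) at room temperature for 40 minutes. Add Bio-Beads overnight at 4 °C to draw off detergent, then select channel-bearing discs by nickel affinity.
3. Compare side-view averages from short sessions, so that you commit microscope time only when DSPC alone gives flattening. If both look closed, try withdrawing lipid with cyclodextrin. If both look flat or blurred, examine disc quality.
4. Collect plenty and sort the particles, since they expand unequally. Even tens of thousands of movies may show helices without side chains.
5. Identify approaching helix segments, and order several neighboring cysteine pairs for each to allow for the limited detail.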